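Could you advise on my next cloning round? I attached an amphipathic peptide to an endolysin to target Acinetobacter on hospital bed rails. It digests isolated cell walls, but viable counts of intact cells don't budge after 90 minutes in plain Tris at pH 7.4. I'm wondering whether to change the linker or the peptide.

Keep the construct for now. Some fusions do nothing in that Tris yet kill strongly in HEPES at identical pH, or in mildly alkaline Tris, so recloning could discard a working protein. Nobody can yet predict which ones.

Suspend washed cells in each buffer at 20 mM, testing both at pH 7.4 and 8.0, adjusted at 37°C. Follow survival at 0, 1, 3, 6 and 12 hours, neutralizing before plating. Score log10(control/treated) against surviving storage-buffer controls matched for condition and time. Redesign if nothing responds. Any hit still needs testing on rails.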